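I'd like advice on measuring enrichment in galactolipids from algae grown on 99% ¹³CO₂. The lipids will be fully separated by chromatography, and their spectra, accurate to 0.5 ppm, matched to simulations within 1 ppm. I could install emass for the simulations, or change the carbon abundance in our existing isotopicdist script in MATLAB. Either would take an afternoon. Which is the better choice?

Overlapping lipid species would normally be the worry, but your separation deals with them.

The second option asks a routine designed for one end of a range to work at the other. When only an input is updated, hidden settings may no longer suit the problem, and the resulting error is easily charged to the instrument.

Your script expects the all-light molecule to dominate, whereas the all-heavy one will. If that displaces its peaks in either direction, your narrow tolerance would reject real signals and spoil the estimate.

Choose emass, which calculates centroids directly. Near complete ¹³C/¹⁵N labeling, isotopicdist with only abundances changed can miss by over 5 ppm for peptides and 15 ppm for proteins, probably through its Fourier window and reference settings. Evidence is sparse, and I can only suspect a problem for small lipids labeled in carbon alone. To settle it, simulate one lipid at 100% ¹³C in each program, and compare with its unlabeled monoisotopic mass plus 1.0033548 Da per carbon. Require agreement well within 1 ppm before fitting your spectra.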